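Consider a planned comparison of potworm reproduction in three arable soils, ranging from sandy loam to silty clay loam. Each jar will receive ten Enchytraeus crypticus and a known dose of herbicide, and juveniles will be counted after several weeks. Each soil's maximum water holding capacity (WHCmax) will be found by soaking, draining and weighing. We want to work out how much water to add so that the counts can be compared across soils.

Most people would add 60% of WHCmax. But capillary suction varies inversely with pore radius, so equally filled soils with different pores hold water unequally tightly. We must therefore fix suction and solve for water content.

Measure each packed soil's retention curve and read volumetric content θ at pF 1.6 (−40 hPa). Water per gram of dry soil is then θ × water density ÷ dry bulk density, possibly 65–80% of WHCmax.

This gives valid Eisenia fetida controls, without proven reproductive gains. Potworm suitability needs checking, so pilot untreated jars, then match suction throughout.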